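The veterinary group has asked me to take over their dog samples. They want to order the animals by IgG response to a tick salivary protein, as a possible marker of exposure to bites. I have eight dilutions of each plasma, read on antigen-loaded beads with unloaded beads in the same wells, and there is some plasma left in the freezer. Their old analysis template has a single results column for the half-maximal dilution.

Each reading arises when a dog's mixture of antibodies binds the beads and a labelled secondary lights up whatever survives washing. With more plasma the signal eventually levels off, but I cannot assume it levels off at the same brightness for every dog. In bead serology those levels can lie orders of magnitude apart. The template would judge each animal against its own maximum and so flatter the faint ones.

I will therefore draw all the dogs on one unnormalised plot. If there is a common plateau with sideways shifts, the template can stay. If heights spread widely, I will subtract the unloaded beads and integrate over a fixed log-dilution window. I will also try log(loaded / unloaded) around 1/100, keeping dogs whose curves are already flat there. Strong samples that converge on a single ceiling will need further dilution.

I don't know that behaviour seen with viral antigens carries over to tick proteins. The leftover plasma can go into an independent quantitative ELISA, and Spearman correlations and scatterplots will show which score orders the dogs best.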